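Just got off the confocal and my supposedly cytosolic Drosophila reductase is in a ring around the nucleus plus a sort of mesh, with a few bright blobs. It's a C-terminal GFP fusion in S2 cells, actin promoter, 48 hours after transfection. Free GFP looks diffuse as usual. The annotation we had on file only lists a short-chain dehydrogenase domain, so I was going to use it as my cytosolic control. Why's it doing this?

A perinuclear ring plus a mesh is almost certainly endoplasmic reticulum, and my best bet is that your reductase has a membrane anchor the annotation missed. Many short-chain dehydrogenases sit in the ER through a hydrophobic helix, often at the N-terminus, and a domain-only search won't report it. Even online InterProScan, if your annotation came from there around 2013, could omit helices for sequences identical to a UniProt entry. The blobs could be lipid droplets, which some of this family visit, or ER whorls caused by overexpression and GFP dimerization.

Less likely, the construct is responsible. Sequence the plasmid to check the isoform and junctions, and reclone if necessary. Overexpression alone could explain the blobs, but rarely gives a clean ER pattern.

Start by running the translated insert directly through DeepTMHMM, Phobius and SignalP, which takes minutes. Check a hydropathy plot too, since hairpin anchors can be missed. Then look at the dimmest cells in today's images. If they keep the ring but lose the blobs, the targeting is probably real and the blobs are due to dose.

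Next time, use a fifth as much plasmid, topped up with empty vector, and image at 24 hours with a red ER marker and a far-red lipid droplet stain. An hour on concanavalin A-coated glass flattens S2 cells and makes the ER much clearer. If you find a candidate helix, include a version without it, which should turn diffuse. If the blobs persist and aren't droplets, try monomeric GFP and a gently induced metallothionein promoter. Should imaging remain ambiguous, spin a detergent-free postnuclear lysate at 100,000 g for an hour and blot both fractions for GFP.

Either way, drop it as your cytosolic control. Free GFP will do, or GFP with a nuclear export signal if you need the nucleus empty.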